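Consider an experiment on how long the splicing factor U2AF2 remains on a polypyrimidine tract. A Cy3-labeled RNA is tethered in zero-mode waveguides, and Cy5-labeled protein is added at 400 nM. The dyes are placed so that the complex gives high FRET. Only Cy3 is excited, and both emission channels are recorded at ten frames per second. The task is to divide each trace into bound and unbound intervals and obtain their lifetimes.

The acceptor here is carried by a concentrated protein that can stick to the waveguide surface. Stuck protein adds a wandering Cy5 signal, even under donor-only excitation, but leaves Cy3 undimmed. Thresholding the efficiency A/(A + D) therefore invents events and joins real ones together. A sound assignment must also require a fall in the donor.

Correct the acceptor and donor intensities, A and D, for background and bleed-through. Discard blinks and bleaching, where the donor falls to background. Take the median of each molecule's upper donor plateau as its unbound intensity, D0, and calculate for every frame:

M = A × (D − D0)².

Sticking leaves the squared term near zero, whereas binding makes both factors large. Set one threshold per trace, between the baseline and the clearly anticorrelated events, and measure lifetimes from the runs above and below it. A shared threshold is unsuitable because M scales with brightness cubed.

Error rates for this method have not been measured, so confirm that assigned events begin and end with opposing steps in the two channels.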